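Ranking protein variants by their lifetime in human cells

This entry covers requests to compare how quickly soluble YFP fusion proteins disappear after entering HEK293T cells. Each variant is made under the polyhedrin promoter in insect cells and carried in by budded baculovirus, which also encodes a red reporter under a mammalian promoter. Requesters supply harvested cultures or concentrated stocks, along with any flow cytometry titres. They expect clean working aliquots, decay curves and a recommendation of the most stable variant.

1. Ask whether any stock was filtered after concentration, and remake those that were. This can greatly diminish protein delivery with little effect on titre, so a stable variant may start faint, reach background early and look short-lived.
2. Clear new harvests (4,000 × g, 10 minutes) and filter while dilute (0.45 µm PVDF). Delivery remains good this way, though some loss is possible.
3. Pellet in sterile tubes (80,000 × g, 90 minutes), and gently take up each 35 mL harvest in 1 mL of ice-cold sterile PBS. Dispense all concentrates aseptically and unfiltered to preserve their cargo.
4. Culture a sample and reject contaminated batches, since sterility is not assured.
5. Spin equal, non-saturating transducing units onto cells (600 × g, 30 minutes). Require clear cellular YFP at 4–8 hours, because matching titres do not establish matching protein doses.
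6. Wash off the inoculum and follow YFP from its peak. Rank variants by decline relative to their own background-subtracted peak, so that unequal delivery is not mistaken for unequal stability.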